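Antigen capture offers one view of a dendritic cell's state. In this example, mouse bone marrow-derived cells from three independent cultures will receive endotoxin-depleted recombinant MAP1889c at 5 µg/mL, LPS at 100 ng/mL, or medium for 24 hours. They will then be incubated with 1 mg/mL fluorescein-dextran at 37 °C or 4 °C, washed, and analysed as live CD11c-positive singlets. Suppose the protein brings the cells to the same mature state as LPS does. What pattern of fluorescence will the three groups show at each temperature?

The signal begins with dextran binding to the cell surface and entering through mannose receptor-mediated endocytosis and macropinocytosis. Washing removes free dextran, leaving internalized material and a little surface-bound label. At 4 °C, internalization essentially stops, so fluorescence represents residual binding plus autofluorescence. Immature dendritic cells capture antigen vigorously, whereas cells matured for 24 hours have passed the brief early burst of uptake and downregulated it.

Once inside, dextran reaches acidic compartments, where fluorescein is partly quenched, and some is recycled out. Maturation can alter acidification, so brightness is an imperfect measure of the amount ingested. Reversing the expected ranking, however, would require much greater signal loss in immature cells. Maturation tends to increase lysosomal acidification, so this could affect the size of the difference but is unlikely to change its direction.

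The final number comes only from recovered, gated cells. A toxic protein preparation could lower uptake and imitate maturation, but dead cells are lost in washing or excluded by the live gate. A misleading result would require a large share of the remaining cells to be injured while retaining intact membranes. Nothing given suggests that at 5 µg/mL, and the premise is that these cells reach the same mature state as those given LPS.

At 37 °C, the medium group should therefore show the highest fluorescence and the largest dextran-positive fraction. The MAP1889c and LPS groups should both be clearly lower and similar to each other, usually remaining somewhat above their cold controls. At 4 °C, all three should show similarly low fluorescence. Subtracting each group's cold value should leave high net uptake in untreated cells and comparably reduced uptake in the two matured groups.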